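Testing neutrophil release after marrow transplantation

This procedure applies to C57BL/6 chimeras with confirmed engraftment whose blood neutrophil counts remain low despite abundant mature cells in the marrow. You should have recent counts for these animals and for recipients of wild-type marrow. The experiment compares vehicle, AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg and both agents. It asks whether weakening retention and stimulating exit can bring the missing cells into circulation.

1. Schedule AMD3100 first and CXCL1 20 minutes later. This is the most important step. Their complementary actions make joint injection tempting, but simultaneous delivery at these doses can kill rapidly, even in wild-type controls. The staggered doses have been tolerated. Never premix them or inject them in immediate succession, and do not assume that a shorter wait or reversed order is safe.

2. Pilot the schedule in a few mice by your intended routes. Evidence for the deaths is scant, the mechanism is unknown, and findings vary between labs. The risk is unquantified in unirradiated mice and may not apply to lower doses, subcutaneous delivery or other CXCR2 agonists. Agree on humane endpoints first and watch continuously after CXCL1. If distress appears, stop and reconsider dose, route and interval.

3. Replace each omitted drug with vehicle on the same schedule, and record the second injection as time zero. This keeps handling and sampling comparable.

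4. Draw small samples before any dosing and at one, two and three hours, because a single bleed may miss the peak.

5. Initially dilute combination samples about twofold more than single-agent samples, then adjust from the pilot. Normal mice reach around eight times baseline with either drug and 10 to 14 times with the pair, a roughly additive response.

6. Calculate fold mobilization as the absolute neutrophil count divided by that animal's baseline, and report both values. Low baselines inflate ratios. Mice with excessive retention may respond weakly to each drug yet climb about 40-fold with the pair.

7. Confirm that combination animals stay well and that their counts exceed those of both single-agent groups. This checks tolerance and the contribution of each drug.

8. If release alone is the goal, consider intravenous KRH3955 at 2.5 mg/kg. It can mobilize normal and abnormally retained neutrophils without CXCL1.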